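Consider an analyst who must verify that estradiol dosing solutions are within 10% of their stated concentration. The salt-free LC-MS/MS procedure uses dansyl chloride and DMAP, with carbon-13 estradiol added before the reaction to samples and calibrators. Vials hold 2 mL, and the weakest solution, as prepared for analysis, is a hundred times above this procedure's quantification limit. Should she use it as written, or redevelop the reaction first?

A convenient catalyst has taken the place of the customary buffer, and such exchanges can leave less product to detect. This one probably does: DMAP gives about 70% of carbonate's dansyl estradiol, which is why quinuclidine is preferred for salt-free trace work.

Lower yield matters when a peak approaches the noise or when the loss goes uncorrected. Here the isotopic standard reacts to the same extent as the analyte, preserving their ratio, and the hundredfold margin already includes any shortfall. More product would change no verdict. She should run the procedure as written and judge each solution from its calibrated ratio.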